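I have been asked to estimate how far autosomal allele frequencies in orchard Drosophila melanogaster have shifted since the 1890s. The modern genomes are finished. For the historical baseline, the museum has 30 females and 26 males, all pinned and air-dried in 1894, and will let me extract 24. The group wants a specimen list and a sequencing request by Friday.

The usual choice would be the biggest females, for their extra DNA, but that risks filling my baseline with gaps. In tiny dried flies, preservation seems to outweigh mass. Females give weak libraries more often, possibly because they rot longer before drying, while a 1 mg male this old can yield a good genome.

Autosomes are all I need, so I will request 20 males, plus four females for comparison. Allowing one tenth of males and half of females to be weak, I need reserve sequencing for 20 × 0.1 + 4 × 0.5 = 4 libraries.

The evidence is thin and other labs' results are mixed, so I will compare the sexes in a shallow run, then reallocate by insert length, mapped fraction and duplication. Finished genomes under 10× depth or 80% breadth get more reads if unique molecules remain. Any that stay weak contribute their most frequent base, counted as one allele in my frequencies. If singletons are unusually A/T-rich, I will exclude them from rare-allele comparisons, so that deamination does not pass for evolution.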